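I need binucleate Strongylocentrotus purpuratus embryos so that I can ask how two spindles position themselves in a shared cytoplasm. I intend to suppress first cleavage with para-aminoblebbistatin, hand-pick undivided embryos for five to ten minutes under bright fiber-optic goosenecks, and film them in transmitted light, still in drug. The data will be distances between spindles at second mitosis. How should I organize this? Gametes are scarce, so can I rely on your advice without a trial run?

You can rely on the dose, but the lighting needs a trial. Your distances only mean what you intend if the cell stays undivided, and your picking step threatens that. Arrested embryos of this species begin constricting under 5–7 minutes of strong white fiber-optic light and can cleave completely, without any washout.

Three things can be adopted now: use 100 µM, shield the culture from light, and follow timing in solvent-treated siblings. Drop the brightly lit picking.

Whether gentler picking light or your filming light also releases the block is unknown. Give one small arrested sample the full intended exposure while its partner stays dark at the same temperature, and check that the lamp isn't warming it. After the siblings cleave, score both at once for pronounced furrows or division, ignoring slight indentation.

Escape in both calls for checking dose, dissolution and timing. Escape only in the lit sample means trying less light and heat, retesting, and measuring spindles in unexposed aliquots meanwhile. Commit your remaining embryos to filming once neither sample escapes.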